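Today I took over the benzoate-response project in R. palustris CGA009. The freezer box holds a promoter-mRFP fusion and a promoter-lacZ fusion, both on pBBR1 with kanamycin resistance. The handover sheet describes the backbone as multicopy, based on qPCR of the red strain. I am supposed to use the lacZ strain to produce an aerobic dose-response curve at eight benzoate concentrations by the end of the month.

The copy number was measured with mRFP, but my curve will come from lacZ. Under kanamycin, that swap can take CGA009 from over ten plasmids per chromosome to well under one. The flasks would still turn cloudy and yield some activity, so simply running the curve would not warn me.

I'll begin making a gentamicin version now, to be selected at 300 µg/mL, with an rrnC terminator keeping marker transcription out of the fusion.

The deciding measurement is qPCR on both lacZ versions. I need total DNA from mid-exponential cultures of independent transformants, and standard curves between 90 and 110% efficient. Dividing marker copies by chromosomal dxs copies will show whether either falls below one, which would rule it out.

While the cloning runs, I can follow wild type in each antibiotic until growth ceases, then look for colonies over ten days on plain agar medium. I expect gentamicin to stop it sooner and more permanently, although the link to plasmid retention isn't established. The inherited strain stays in use only if it passes.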